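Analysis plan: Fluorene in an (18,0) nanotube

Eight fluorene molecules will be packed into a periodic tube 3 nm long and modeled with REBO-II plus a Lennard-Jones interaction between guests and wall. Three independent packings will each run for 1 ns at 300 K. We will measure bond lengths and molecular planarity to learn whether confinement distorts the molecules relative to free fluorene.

Bound hydrogen becomes an obstacle when confined hydrocarbons must fuse into ribbons within a nanosecond at 3000 K, and that task calls for slightly weakened C–H bonds. Our runs are at 300 K and concern intact molecules near equilibrium, whose geometries REBO-II was fitted to reproduce. Taking about 0.7 eV off the C–H bond energy would only spoil that fit. We will therefore keep the standard parameters, including the attractive C–H exponent of 1.4344 Å⁻¹, and compare average bond lengths and per-molecule planarity between confined and free fluorene.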